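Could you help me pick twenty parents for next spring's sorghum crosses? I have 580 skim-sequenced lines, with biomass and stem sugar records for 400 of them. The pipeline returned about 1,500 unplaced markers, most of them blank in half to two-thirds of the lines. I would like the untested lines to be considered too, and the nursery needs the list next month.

The usual route is to hide known calls, see that they are barely recovered, and rank parents on mean-filled genotypes. That can cost you good parents. Breeding values pool weak information across markers, so imputation can improve rankings even with median recovery R² near zero, particularly in data as sparse as yours.

Keep markers up to about 70% missing, and impute all 580 lines together, leaving traits out. Begin with means, then regress each marker's observed calls on the others with a 100-tree random forest, taking the most complete markers first. Fill gaps with unrounded predictions. Cycle until sum((new − old)²)/sum(new²) increases and take the preceding matrix, or finish at ten cycles.

Next comes the deciding test. Run GBLUP on this matrix and the mean-filled one with the same repeated folds, and correlate predictions with held-out records. Examine biomass and sugar separately, and within subpopulations, since a gain is not guaranteed.

Refit each trait using its better matrix, combine the breeding values in your selection index, and choose twenty high-ranking lines while limiting relatedness.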